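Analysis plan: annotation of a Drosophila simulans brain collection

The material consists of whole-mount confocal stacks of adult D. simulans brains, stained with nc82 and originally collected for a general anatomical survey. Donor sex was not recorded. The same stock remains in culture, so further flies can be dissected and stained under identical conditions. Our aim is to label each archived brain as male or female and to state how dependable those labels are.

Scorers will examine unregistered slices, starting with the arch above the central complex, the ring around the mushroom body peduncle and their lateral junction, followed by the pars intercerebralis region. In D. melanogaster, male enlargement of these regions allows informed observers almost perfect accuracy. Glomeruli such as DA1 separate the sexes less strongly and will be secondary cues. That accuracy is not established for D. simulans, so scorers will train on depth-matched simulans brains of known sex and classify fresh ones blind. We will label the archive only if errors are rare.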